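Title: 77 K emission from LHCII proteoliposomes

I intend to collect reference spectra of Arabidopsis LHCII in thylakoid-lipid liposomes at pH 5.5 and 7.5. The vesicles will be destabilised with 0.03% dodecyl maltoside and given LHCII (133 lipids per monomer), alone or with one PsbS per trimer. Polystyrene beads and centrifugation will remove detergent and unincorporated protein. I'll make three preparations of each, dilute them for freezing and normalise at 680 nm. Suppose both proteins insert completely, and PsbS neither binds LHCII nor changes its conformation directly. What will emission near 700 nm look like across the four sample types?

Let's start with what makes the signal. At 77 K, isolated LHCII emits near 680 nm with a weak red tail, while clustered LHCII gains a band near 700 nm. Normalising at 680 nm removes differences in the amount of sample, so we are mainly comparing clustering.

Matching lipid to LHCII doesn't match total protein, so we should ask whether even an inert PsbS could crowd LHCII into clusters. We have about 400 lipids per trimer, giving roughly 130 nm² of bilayer. A trimer occupies roughly 40 nm², and a PsbS monomer perhaps 8 nm². Protein coverage therefore rises from about 24% to 27%. Since PsbS adds area without replacing lipid, the number of trimers per unit area actually falls slightly. Excluded volume could nudge the association equilibrium, but a large change would need much tighter packing or a membrane poised at a sharp aggregation threshold. The baseline clustering should largely cancel between the paired samples.

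We should also ask whether the optical errors cancel. Reabsorption suppresses 680 nm more than 700 nm, so normalisation would turn it into an apparent red shoulder. However, PsbS adds essentially no pigment, and diluting everything to the same low absorbance makes this effect small and shared.

We therefore expect all four samples to show a main peak near 680 nm and a shoulder near 700 nm above that of detergent-solubilised trimers, because LHCII self-associates at this density. The shoulder will probably be somewhat stronger at pH 5.5, since acid favours LHCII aggregation by itself. At each pH, the spectra with and without PsbS should nearly overlap, with any crowding contribution probably lost in the variation between preparations. A large extra 700 nm band with PsbS would be hard to explain by crowding alone.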